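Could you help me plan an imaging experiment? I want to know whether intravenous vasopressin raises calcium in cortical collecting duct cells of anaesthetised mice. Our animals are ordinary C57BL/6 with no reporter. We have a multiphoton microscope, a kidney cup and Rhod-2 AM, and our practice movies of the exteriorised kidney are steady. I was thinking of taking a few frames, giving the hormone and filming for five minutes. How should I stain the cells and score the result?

Most people would first inject dye under the capsule. That lights up proximal tubules but leaves collecting ducts almost unlabelled, even with sulfinpyrazone to block export, so their flat traces would mimic no response. Use micropuncture instead.

Dilute a DMSO stock to 100–200 µM in saline. Find distal segments by their late filling after intravenous filterable green tracer. With a sharp pipette a few micrometres wide, infuse slowly into these tubules or the adjacent interstitium at several sites, then wait 30 minutes. The evidence for this route is qualitative, so pilot it: the branching, cobblestone ducts must be brighter than in uninjected regions and still flowing. Exclude damaged or punctate cells.

A few baseline frames will not do, because spontaneous peaks of roughly threefold could pass for a hormone effect. Record five minutes before and after dosing at 1 Hz, having checked signal stability. Calculate background-subtracted F/F₀, taking F₀ between peaks. Compare changes in mean signal and peak frequency with vehicle, using mice as replicates. Track luminal diameter, since vasopressin alters flow, and finish with local ATP.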